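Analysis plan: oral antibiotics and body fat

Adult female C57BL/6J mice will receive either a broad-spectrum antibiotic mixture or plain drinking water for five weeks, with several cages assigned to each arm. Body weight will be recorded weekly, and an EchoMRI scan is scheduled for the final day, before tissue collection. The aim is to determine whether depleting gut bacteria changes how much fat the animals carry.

The primary outcome will be the weights of fat depots dissected blind to treatment. Antibiotics can enlarge the caecum, which is a reason to check the scanner before relying on it. In germ-free young adult males of this strain on chow, fat readings are between a twentieth and a half lower after death and caecum removal. Caecal contents being counted as fat is the likely explanation, although the procedure itself may shift readings. Treated females may or may not behave alike.

1. Live fat and lean readings will be recorded as scheduled.
2. At necropsy, the first operator will record body mass, then excise and weigh the full caecum out of the second operator's sight.
3. The second operator, unaware of treatment and caecal size, will collect and weigh interscapular brown, inguinal white and visceral white fat according to written anatomical boundaries.
4. Each depot will be compared between arms in grams, allowing for shared cages.
5. Body size will be compared using body mass less the caecum, so that gut contents do not inflate it. Where the arms differ, the initial model will be depot mass = intercept + treatment effect + slope × caecum-free mass.
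6. Scanned fat will be plotted against the sum of the depots, with the arms marked separately. Caecal interference will be suspected if treated mice lie higher, or spread more widely, at a given depot mass.

No corrected scan value will be calculated. Deducting the caecum from body weight does nothing to the fat reading, and carcass rescans are undependable because readings in conventional mice increase after dissection and caecum removal.

Dissection is chosen because it is practical and excludes caecal contents, with no claim of proven superior accuracy. As it recovers only a portion of body fat, the effect of antibiotics will be reported as a difference in an index of adiposity, with scanned fat secondary.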